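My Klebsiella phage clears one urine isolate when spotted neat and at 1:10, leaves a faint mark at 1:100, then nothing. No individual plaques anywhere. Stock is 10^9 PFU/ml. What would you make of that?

Most likely the phage kills this isolate at high doses but cannot propagate on it. A 10 µl spot at 1:100 still holds about 10^5 PFU, so efficient infection should give plaques over the next few dilutions. Lysis from without or abortive infection would both fit.

The other candidates are something in the lysate, such as a bacteriocin or free capsule depolymerase, or weak replication that never produces visible plaques. Depolymerase usually leaves a translucent patch of living cells.

The most useful next test is growth in broth. Add about 10^5 PFU/ml to an early log culture, then titre the filtered supernatant on your usual host at zero, four and 24 hours, alongside phage in medium alone. A rise of tenfold or more points to replication, in which case try 0.3 to 0.4% top agar with 5 mM calcium and magnesium to bring out plaques.

If there is no rise, spot a filtrate of uninfected propagation host, where clearing would implicate a bacteriocin or prophage. Activity passing through a 100 kDa filter would also indicate a soluble factor.

For now, record it as killing without demonstrated productive infection. If you need to cover this isolate, plate 100 µl of neat stock in several overlays to look for rare mutants, or enrich a new phage on it from sewage.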